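A complementation test is meant to show that restoring a gene repairs a mutant. You give bacteria their missing sugar-transferring enzyme on an inducible, multicopy plasmid, and keep an uninduced culture as the negative control. But leakage alone can restore normal polysaccharide output. Quite generally, a supply labelled "off" may be all that a cell needs.

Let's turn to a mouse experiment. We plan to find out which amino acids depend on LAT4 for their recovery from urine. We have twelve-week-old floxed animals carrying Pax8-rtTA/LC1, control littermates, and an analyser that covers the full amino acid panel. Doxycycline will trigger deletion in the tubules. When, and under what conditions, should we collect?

Once again, we need a group with none of the activity, and a modest remainder could pass for a full supply. The bacteria get theirs from continuing synthesis. Our mice get theirs from old protein in cells that are seldom replaced. Collect early, and real substrates will be missing from our list. A tighter switch wouldn't cure that; we need time.

How much is something you have to know about LAT4. At two weeks the message is mostly gone, but cortex has lost only about a third of the protein. So give 2 mg/mL doxycycline on days 0–10, boost on days 28–30, and collect on days 35–36. That schedule works, though it may not be the shortest. Confirm roughly 90% loss by blotting cortex apart from medulla. And because normal food reveals little, put half of each genotype on 40% casein by day 28.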